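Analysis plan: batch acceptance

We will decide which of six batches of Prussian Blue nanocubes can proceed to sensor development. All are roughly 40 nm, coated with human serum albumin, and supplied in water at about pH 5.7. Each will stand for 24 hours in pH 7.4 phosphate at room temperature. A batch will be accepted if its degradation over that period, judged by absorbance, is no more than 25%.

Each batch's 100% value will be its own absorbance at 690 nm, recorded immediately after dilution into the phosphate. The pH will be held constant.

Water dilutions will not serve as references. Entering this buffer blue-shifts the band and lowers it by about a fifth in seconds through a reversible acid-base reaction. Scoring that as degradation would consume most of the allowance and could reject sound batches.

We will compute retention after mixing as 100 × A(phosphate, 24 h) / A(phosphate, 0 h) and accept batches retaining at least 75%.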